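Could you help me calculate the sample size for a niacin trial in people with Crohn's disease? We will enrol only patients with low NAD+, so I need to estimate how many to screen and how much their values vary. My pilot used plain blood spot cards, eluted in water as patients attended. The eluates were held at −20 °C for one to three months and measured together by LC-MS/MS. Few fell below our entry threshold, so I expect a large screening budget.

Measured NAD+ drops while blood sits on a card, yet it can grow by half, or even nearly triple, in a water eluate at −20 °C. Your pilot may therefore hide eligible patients, and uneven increases may distort its standard deviation. No single correction factor will repair either estimate.

First, repeat the pilot. Use spare spots only if their storage has been validated. Otherwise, recall patients and use refrigerated guanidinium-coated cards.

Second, elute promptly with aqueous labelled internal standard and add two volumes of acetonitrile before anything enters the freezer. Keep this procedure for the trial.

Third, confirm that cards and extracts each stay within 85–115% of their initial values over your holding times. The effect's size in deficient patients is unknown, so include some, and check values near the entry threshold against immediately extracted blood.

Finally, use the new data for planning. For 80% power at two-sided 5% significance, you need about 16 × (standard deviation/target difference)² patients per arm. Divide total enrolment by the eligible fraction to estimate the minimum number to screen.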